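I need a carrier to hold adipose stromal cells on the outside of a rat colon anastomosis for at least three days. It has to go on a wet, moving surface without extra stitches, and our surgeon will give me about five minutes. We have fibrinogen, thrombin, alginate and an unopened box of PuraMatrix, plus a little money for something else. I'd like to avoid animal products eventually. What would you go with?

I'd use fibrin. It sticks well to wet tissue, sets within your five minutes and supports stromal cells well. Its main weakness is early breakdown near bowel, so include an antifibrinolytic.

Start with one to two million cells in 100 µL of fibrinogen at 40 mg/mL in buffered saline. In a second tube, put 100 µL of thrombin at 10 to 20 U/mL with 10 mM calcium chloride. Add tranexamic acid to about 1 mg/mL final, or aprotinin to a few hundred KIU/mL. Dissolve the fibrinogen ahead of time at 37°C without vortexing, and add the cells just before use. Adjust the thrombin on the bench until it clots in 10 to 20 seconds.

After the leak check and any lavage, blot the serosa and slip a strip of sterile plastic film behind the colon to catch runoff. Apply both solutions together, covering about 5 mm on each side of the suture line, including the mesenteric edge. Leave it for three minutes, remove the film and drape omentum over it if available. Keep the coat about 1 mm thick, so that cells get oxygen and the bowel isn't constricted. I'd spend your money on the antifibrinolytic and a dual-syringe applicator.

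Pilot it in three rats with labeled cells, checking coverage and viable cells at day three. Include a fibrin-only group in the main study, because the sealant itself can affect healing and adhesions. If the coat slips, wrap a thin collagen or gelatin sponge soaked in the same mixture around the join. If it dissolves, increase the fibrinogen and antifibrinolytic.

Plain alginate lasts longer but adheres poorly. To move away from animal products, human fibrinogen with recombinant thrombin and tranexamic acid is the easiest step. If human plasma is also excluded, try RGD-modified alginate, allowing time to develop an adhesive backing, or your PuraMatrix, which is synthetic. For that, mix 2.5% stock diluted in sucrose 1:1 with cells in HBSS, to 0.8 to 1% final. Don't neutralize it first, which clumps it and can kill cells. It can hold on a beating heart this way, but it is soft, so three days on colon would need its own retention and viability pilot.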